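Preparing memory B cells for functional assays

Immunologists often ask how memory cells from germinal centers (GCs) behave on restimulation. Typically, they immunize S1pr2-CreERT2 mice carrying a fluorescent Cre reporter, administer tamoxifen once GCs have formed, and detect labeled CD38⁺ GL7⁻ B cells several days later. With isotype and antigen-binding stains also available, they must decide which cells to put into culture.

Sort by division history as well as by fate label. Whether tamoxifen comes early or late, around half of labeled memory may descend from activated cells that never entered GCs. Combine a ZsGreen fate reporter with Vav-tTA and Col1a1-tetO-H2B-mCherry, and begin six days of doxycycline three days before tamoxifen, halting mCherry synthesis. Culture the green memory cells that have diluted mCherry to GC levels, as most are GC progeny. Isotype selection sacrifices genuine unswitched progeny, and antigen selection can worsen purity. Because evidence across laboratories is inconsistent, verify that your chosen fraction expresses more CD80 and PD-L2 than the remainder.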